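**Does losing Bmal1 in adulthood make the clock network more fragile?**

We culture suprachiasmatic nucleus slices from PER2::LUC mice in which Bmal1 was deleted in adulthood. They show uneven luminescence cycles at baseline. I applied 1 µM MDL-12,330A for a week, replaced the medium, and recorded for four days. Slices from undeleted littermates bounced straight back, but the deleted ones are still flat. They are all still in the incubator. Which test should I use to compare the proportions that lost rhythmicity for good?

**Best answer:** A test on those counts could label slices as permanently arrhythmic when they are one medium change away from restarting. After days in MDL-12,330A or H-89, conventional Bmal1-null slices usually stay flat through the first washout and resume after the second. Wild-type slices need only one, so your littermates cannot show that the mutants have had enough.

Lift every insert, including the controls, into a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Seal the dishes and record at 36 °C for at least another week. Hold off on viability challenges until that is done.

Then remove the drift and look for repeated peaks at intervals like each slice's own baseline. Do not demand a steady 24-hour period or accept a single peak after handling. Report the fraction cycling after each change, and compare the final proportions with Fisher's exact test, using one slice per animal.

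The evidence is slim even for conventional knockouts, and the cause is unknown. Adult deletion may behave differently, which your second recording will help establish.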